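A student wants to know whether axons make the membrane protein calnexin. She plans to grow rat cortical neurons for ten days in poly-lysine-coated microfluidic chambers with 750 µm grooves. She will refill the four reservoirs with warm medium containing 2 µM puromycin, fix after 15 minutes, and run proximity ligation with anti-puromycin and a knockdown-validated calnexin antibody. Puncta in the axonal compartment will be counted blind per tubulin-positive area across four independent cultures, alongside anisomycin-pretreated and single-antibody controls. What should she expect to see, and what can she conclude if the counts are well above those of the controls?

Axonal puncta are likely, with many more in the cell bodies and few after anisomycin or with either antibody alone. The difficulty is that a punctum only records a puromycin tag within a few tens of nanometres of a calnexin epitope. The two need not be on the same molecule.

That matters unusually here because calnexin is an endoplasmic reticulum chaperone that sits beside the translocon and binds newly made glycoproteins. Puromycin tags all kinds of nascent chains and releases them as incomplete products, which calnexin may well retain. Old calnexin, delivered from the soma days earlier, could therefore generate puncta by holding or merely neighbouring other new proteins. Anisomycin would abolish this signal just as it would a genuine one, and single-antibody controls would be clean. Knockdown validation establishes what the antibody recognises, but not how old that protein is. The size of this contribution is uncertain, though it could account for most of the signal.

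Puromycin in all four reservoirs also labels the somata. If all the axonal signal came from there, would any control look different? None would, because anisomycin stops translation everywhere and the antibody controls say nothing about origin. Distance offers no guarantee either. Fast cargo moving at 2 µm per second crosses 750 µm in about six minutes, and a small share of the large somatic output could rival what axons make.

High counts would therefore show new protein at or beside calnexin in axons, with both its identity and its birthplace unresolved.

She should pulse only the axonal side, kept at the lower fluid level, and check isolation by looking for blank cell bodies and measuring crossover in sister chambers pulsed only on the somatic side. To address the chaperone problem, she should repeat the axonal pulse after axon-restricted calnexin siRNA, while existing calnexin staining is still undiminished. Puncta that exceed background, arise without somatic labelling and fall with the siRNA would support the claim that axons make calnexin.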